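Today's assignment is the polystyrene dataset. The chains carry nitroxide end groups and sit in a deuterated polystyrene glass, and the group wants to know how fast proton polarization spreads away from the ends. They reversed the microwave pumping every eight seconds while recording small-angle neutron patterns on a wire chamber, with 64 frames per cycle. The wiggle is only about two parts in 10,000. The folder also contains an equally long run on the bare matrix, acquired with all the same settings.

That matrix run is what I need most. The chamber itself may flicker in step with the frames, perhaps by 0.07% per pixel, with each row differently phased. Any beam escaping the stop carries that flicker along the wires to small Q, and removing the time average leaves it intact.

I'll scale both runs alike, remove each one's own cycle mean, and subtract the matrix remainder from the polymer remainder at every Q and frame. I won't divide by a beam spot, since I could be mistaking detector flicker for transmission.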